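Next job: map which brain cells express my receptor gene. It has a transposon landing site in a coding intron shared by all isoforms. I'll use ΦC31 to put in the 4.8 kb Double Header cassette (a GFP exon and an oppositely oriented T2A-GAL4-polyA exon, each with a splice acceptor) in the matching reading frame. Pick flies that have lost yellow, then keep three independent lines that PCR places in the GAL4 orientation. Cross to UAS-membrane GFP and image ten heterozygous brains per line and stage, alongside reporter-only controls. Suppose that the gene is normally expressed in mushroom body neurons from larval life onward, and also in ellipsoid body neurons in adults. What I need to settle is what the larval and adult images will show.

The splice acceptor captures transcripts of every isoform, and T2A releases GAL4 wherever the gene is translated. Could the cassette's length or inverted GFP exon distort this? An extra 4.8 kb is modest for a fly gene, the native regulatory sequences remain, and the GFP acceptor is antisense, so it isn't recognised. The intact homologue still supplies receptor.

Larval brains should therefore show membrane GFP in mushroom body neurons, outlining cell bodies, calyx, peduncle and lobes. Adult brains should show mushroom bodies plus ellipsoid body neurons and their ring-shaped neuropil. All three lines should agree, and reporter-only controls should lack these patterns.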